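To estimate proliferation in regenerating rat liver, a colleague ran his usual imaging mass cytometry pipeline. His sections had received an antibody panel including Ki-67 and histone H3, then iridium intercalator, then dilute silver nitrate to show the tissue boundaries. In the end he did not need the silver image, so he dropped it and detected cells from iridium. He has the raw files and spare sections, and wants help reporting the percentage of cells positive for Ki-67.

A percentage taken straight from his cell table could be too low, because its denominator may include objects that are not cells. Silver nitrate and iridium intercalator can precipitate as flakes containing both metals, even with silver at 10 µM. Software may count these as Ki-67-negative nuclei. Dropping the silver image left any such iridium in place and hid the easiest way of recognizing it.

He should first reopen the raw files and overlay silver, iridium and histone H3. Spots sharing the two metals without H3 suggest flakes. He should also compute Pearson correlations between per-cell mean intensities. Iridium ought to track H3, and a positive relationship with silver should send him back to the images. The size of this artifact is not established, so there is no standard correction to apply.

The dependable percentage will come from the spare sections, prepared without silver:

1. Incubate with the panel, including cytoplasmic, membrane and matrix antibodies that together cover liver, and wash twice with Tris-buffered saline.
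2. Stain with intercalator for ten minutes, then wash once in the same buffer for five minutes.
3. Dip briefly in doubly distilled water, dry at room temperature overnight, and acquire the images.
4. For every structural channel, set low to the 0.5th percentile and high to the 99.5th, and calculate (intensity − low)/(high − low).
5. Limit the results to between zero and one, and average the channels with good staining to show the tissue boundaries.
6. Segment with that average and iridium, and verify the nuclei against H3.
7. For each animal, divide the Ki-67-positive cell count by the total cell count and multiply by 100.

He cannot check the original fields with hematoxylin and eosin, since the laser has ablated them. Nor should he simply repeat the run with weaker silver or a chloride-free wash, as neither has been shown to prevent the flakes.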